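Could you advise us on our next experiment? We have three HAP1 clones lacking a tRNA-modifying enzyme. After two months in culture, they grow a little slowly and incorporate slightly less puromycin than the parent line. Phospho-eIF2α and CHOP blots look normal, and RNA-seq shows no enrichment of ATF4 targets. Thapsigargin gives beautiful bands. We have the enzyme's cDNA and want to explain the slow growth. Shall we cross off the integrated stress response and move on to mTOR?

Keep the integrated stress response (ISR) on your list. During months of mild stress, feedback and adaptation may dampen both phosphorylation and transcription, so all three markers can miss it together. Your thapsigargin bands establish only that you can see a large response. Measure ATF4 translation next.

1. Transduce the parent and all three clones with a red fluorescent protein placed behind ATF4's two upstream open reading frames. The vector should express GFP from a separate copy of the same promoter, which controls for promoter activity and your general translation defect. Stay below 50% transduction and sort every line identically.
2. Give each line vehicle or the ISR inhibitor ISRIB, starting at 500 nM for 24 hours. Confirm inducibility with 250 nM thapsigargin overnight. Titrate both for HAP1.
3. Record at least 5,000 single cells per sample by flow cytometry on four separate days.
4. Compute red/GFP per cell, then R = sample median ratio / that day's vehicle-treated parental median ratio. Days are your replicates, so add more if they scatter widely.
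5. Express your cDNA with a blue fluorescent tag, alongside the tag alone, and compare R in blue-positive cells.

Call the ISR active if R repeatedly exceeds 1 across clones and both ISRIB and the cDNA bring it toward parental levels. Inspect each color, because falling GFP alone raises R. ISRIB may lower the parental signal too, so test the genotype-by-treatment interaction. Support for this approach is limited and no fold-change cutoff exists. If possible, verify that endogenous ATF4 gains ribosome footprints without a matching rise in mRNA.

Finally, measure growth over about a week with and without ISRIB, since an active ISR may not be what slows these cells. For now, write that the markers were unchanged and low-level activation remains possible.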